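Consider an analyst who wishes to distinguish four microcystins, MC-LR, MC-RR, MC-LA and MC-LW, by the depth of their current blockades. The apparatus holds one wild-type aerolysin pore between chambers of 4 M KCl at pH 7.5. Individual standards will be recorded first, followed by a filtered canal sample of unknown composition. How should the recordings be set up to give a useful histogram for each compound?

The most important choice is concentration. It is tempting to load generously and collect events quickly, but excess microcystin alters the signal itself. Blockades acquire two levels, become difficult to assign and often fail to return to open current, particularly at lower voltage. This happens with MC-LW at 50 nM and with MC-LR at 2 µM. One molecule might occupy two states, or a second might enter before the first leaves, but the cause remains unresolved.

First, prepare dilute standards. Use final chamber concentrations of 50 nM for MC-LR, MC-RR and MC-LA, and no more than 25 nM for MC-LW. The behaviour of MC-LR between 50 nM and 2 µM is not established, so any loading in that interval needs a dilution check.

Second, apply 160 mV. Although 100 mV is best for separating MC-LR from MC-RR, the hydrophobic MC-LW then gives events that are too long and too few. The evidence for that is qualitative, and you can check it by viewing your standard at both voltages. All four compounds are distinguishable at 160 mV, though it is not a proven optimum.

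Third, read the raw current before adding anything. If blockades have two levels, dilute, which restores usable events for MC-LR and MC-LW. If they are merely infrequent, with one level and prompt recovery, try collecting for longer.

Fourth, test the canal sample. Bring it to the same salt concentration and pH, and record it before and after dilution without changing salt or voltage. A fall in the fraction of stepped or uncleared events means that you should use the lower concentration. If both recordings have single-level events that clear, dilution is unnecessary.

Finally, plot blockade depths. MC-RR forms two populations between 140 and 200 mV, so its second peak is not a fifth compound. Assign the canal peaks by matching the clean sample recording to the standards at 160 mV.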